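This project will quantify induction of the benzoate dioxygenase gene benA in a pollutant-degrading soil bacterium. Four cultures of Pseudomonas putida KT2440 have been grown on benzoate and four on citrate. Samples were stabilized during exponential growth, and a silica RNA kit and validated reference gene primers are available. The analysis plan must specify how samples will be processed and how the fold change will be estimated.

Extraction will follow the kit's ordinary bacterial protocol. Special handling is warranted for Rhodococcus and Gordonia, whose mycolic acid envelopes can withstand mild digestion and call for 40 mg/mL lysozyme, without detergent, for an hour at 37 °C before column purification. Our organism is Pseudomonas, which is Gram-negative, lacks mycolic acids and lyses readily, so the standard brief treatment is appropriate.

After DNase treatment and an integrity check, we will run RT-qPCR, normalize benA to the reference genes and report benzoate relative to citrate, with a confidence interval based on independent cultures.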